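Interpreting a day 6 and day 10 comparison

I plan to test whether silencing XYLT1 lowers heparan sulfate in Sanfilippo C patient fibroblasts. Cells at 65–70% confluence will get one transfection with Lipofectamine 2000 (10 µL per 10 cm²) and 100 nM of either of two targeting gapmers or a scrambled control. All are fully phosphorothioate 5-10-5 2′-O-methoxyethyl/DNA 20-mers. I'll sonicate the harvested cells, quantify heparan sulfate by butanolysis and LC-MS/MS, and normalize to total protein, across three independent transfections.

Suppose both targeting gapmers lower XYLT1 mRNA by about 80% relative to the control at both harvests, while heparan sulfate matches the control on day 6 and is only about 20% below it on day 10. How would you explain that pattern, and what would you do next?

XYLT1 helps initiate new glycosaminoglycan chains, so silencing it does nothing directly to heparan sulfate already stored. Sanfilippo C cells degrade that store very poorly, and butanolysis of whole-cell lysate measures old and new material together. A difference can emerge only as existing enzyme decays and the treated cells add less than the controls, while growth and export dilute or remove the old pool. Cultures transfected at 65–70% confluence soon stop dividing rapidly, so dilution will be limited. Residual XYLT1 and its paralogue XYLT2 will also sustain some synthesis.

Could the scrambled gapmer be shifting the baseline? Phosphorothioate oligonucleotides and lipid reagent do enter the endolysosomal system, but every arm receives the same chemistry, length, dose and reagent, so those effects are shared. To explain the pattern, the control would need a sequence-specific effect that either cancelled both targeting gapmers on day 6 or raised storage only by day 10. That is much less plausible than a slow response to knockdown, and the comparison is sound.

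The mRNA is still down by 80% on day 10, so failed delivery or fading silencing does not explain the small effect. Agreement between two targeting sequences supports an on-target action, provided the 20% difference is consistent across the three transfections.

The best explanation is therefore a real, partial reduction in synthesis that shows up slowly against a large, long-lived store. Next, I would extend the experiment to about two and three weeks, redosing all arms as needed to maintain knockdown, and measure newly made heparan sulfate with a labelled glucosamine or sulfate pulse. If new synthesis is strongly reduced, the old store is the limitation and longer treatment should widen the gap. If it is only slightly reduced, check XYLT1 protein and test combined XYLT1 and XYLT2 silencing.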